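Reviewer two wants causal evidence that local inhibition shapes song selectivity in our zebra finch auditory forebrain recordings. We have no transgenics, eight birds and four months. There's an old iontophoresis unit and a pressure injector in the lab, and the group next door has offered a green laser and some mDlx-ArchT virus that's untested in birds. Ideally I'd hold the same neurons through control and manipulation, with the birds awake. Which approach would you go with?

I'd use gabazine iontophoresis in awake, head-fixed birds. It is local and lets you follow one neuron through baseline, drug and recovery. Testing the virus could cost six weeks and two birds with nothing to show, and pressure injection is more likely to dislodge your unit.

Test the old unit this week while habituating the birds to restraint. Use a multibarrel pipette with the recording tip protruding 10 to 20 µm, and include vehicle, GABA and current-balancing barrels. Start with about 3 mM gabazine, retaining at around −15 nA and ejecting at +10 to +50 nA. Find a dose that blocks the response to applied GABA without causing bursting. Avoid bicuculline salts, which also block SK channels.

Play 15 to 20 interleaved repeats per song in each phase, keeping the set small because recovery can take 20 minutes or more. Pilot in two birds, then aim for 20 to 30 neurons across the other six, with current-matched vehicle controls in a subset.

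Higher firing alone can change selectivity indices, so test whether the effect exceeds a simple gain and offset change. Your reviewer is likely to ask.

If iontophoresis isn't working within a month, switch to small pressure puffs of gabazine and accept losing more units.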